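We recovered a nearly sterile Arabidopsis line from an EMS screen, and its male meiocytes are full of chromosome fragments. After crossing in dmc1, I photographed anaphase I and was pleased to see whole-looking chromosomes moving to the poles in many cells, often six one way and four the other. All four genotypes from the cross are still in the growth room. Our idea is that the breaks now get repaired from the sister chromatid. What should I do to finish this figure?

Pictures like yours arise when univalents travel randomly to the poles with their sister chromatids still attached. The six-to-four split is ordinary dmc1 behavior. The whole appearance is less informative, because attached sisters can apparently hold broken pieces in position. That mechanism lacks a direct test, so let your own second-division cells decide.

Fix more buds and find around 50 or more meiocytes between anaphase II and early telophase II for every genotype, sampling several plants. Leave metaphase II out of that total. Grade each cell by fragments and bridges, and plot the proportion fragmented per plant beside the anaphase I values. Add seeds per silique, expecting a fully rescued line to approach only the poor fertility of dmc1.

If the double stays as clean as dmc1, confirm that breaks form, for example with prophase break markers, before claiming repair. If nearly all late cells contain fragments, repair is still defective, although some breaks may have been mended. Removing RAD51 or XRCC3 as well would test whether any improvement requires recombination.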